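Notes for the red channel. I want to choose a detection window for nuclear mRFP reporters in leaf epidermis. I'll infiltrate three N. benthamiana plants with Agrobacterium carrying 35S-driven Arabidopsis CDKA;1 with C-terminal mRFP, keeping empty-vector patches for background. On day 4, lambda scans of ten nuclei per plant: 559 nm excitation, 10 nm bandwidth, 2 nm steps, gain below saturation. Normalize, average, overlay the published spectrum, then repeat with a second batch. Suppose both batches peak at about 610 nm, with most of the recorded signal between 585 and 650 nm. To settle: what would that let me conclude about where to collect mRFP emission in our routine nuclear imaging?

A lambda scan steps a narrow detection band across the emission while excitation stays fixed, so it shows where the photons arrive on our own instrument. The mRFP chromophore sits inside a protein barrel, and its spectrum depends little on the fusion partner. CDKA;1 should affect where the protein goes and how much accumulates, while leaving its colour alone. Nuclear pH is near neutral, well within mRFP's working range. Normalizing removes differences in expression, and staying below saturation preserves the peak shape.

The expected mRFP1 maximum is about 607 nm. With a 10 nm band and a broad peak, 610 nm is good agreement.

Could leaf autofluorescence be shaping the curve? It would have to be comparable in brightness to the reporter, within the nuclei and at these wavelengths. Chlorophyll emits mainly around 680 nm and beyond, and comes from plastids, so it cannot account for a nuclear peak at 610 nm. Phenolics from infiltration damage are excited much better by UV and blue light than at 559 nm, and the empty-vector patches would reveal them. A nuclear signal peaking in the expected place in two independent batches is convincingly mRFP.

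For the window, a lower edge of 585 nm sits 26 nm above the laser line, enough to exclude reflected light. An upper edge of 650 nm keeps most of the signal. Going further would add only the weak mRFP tail while admitting steeply rising chlorophyll emission.

The result would let me conclude that mRFP emits essentially as expected in these epidermal nuclei, with no shift that needs accommodating. For routine nuclear imaging on this microscope, I'll excite at 559 nm and collect from 585 to 650 nm, setting the gain below saturation for each reporter.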